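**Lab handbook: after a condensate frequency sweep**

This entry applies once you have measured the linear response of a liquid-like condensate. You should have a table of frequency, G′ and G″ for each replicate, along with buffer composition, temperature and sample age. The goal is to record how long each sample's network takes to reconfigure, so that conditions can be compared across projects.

1. **Express frequency as ω in rad/s.** Leaving it in hertz inflates every time by 2π.

2. **Fit two Maxwell components to both moduli at once, even if the curves cross cleanly.** Use G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with common nonnegative viscosities η₀ and η₁ and times τ₀ < τ₁. Theory associates τ₀ with conformational motion and τ₁ with reconfiguration. This step matters most, because the inverse crossover frequency sits nearer τ₀ once η₀/η₁ passes about 0.25. That shortcut can miss τ₁ by severalfold to over tenfold and reverse comparisons. The fit needs no observed crossing.

3. **Use logarithmic or error-weighted residuals, and vary the initial guesses.** Otherwise the largest moduli dominate, and a local minimum may go unnoticed.

4. **Test whether a simpler model will do.** Inspect residuals and an information criterion, since unnecessary parameters give arbitrary times. Fix an undetectable τ₀ at zero, keeping η₀ω in G″, or drop to one component if adequate.

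5. **Bootstrap the replicates, and locate 1/τ₁ on your frequency axis.** A value outside the measured window is an extrapolation. Collect slower oscillations when τ₁ is poorly constrained.

6. **Verify the total viscosity.** The sum η₀ + η₁ should reproduce G″/ω at low frequency and approximate the bead-tracking value. Disagreement with photobleaching recovery alone is no reason to reject the fit, because recovery can be limited by binding.

7. **Record τ₁ with its interval, τ₀ and η₀/η₁.** Compare samples on τ₁, and claim no order within uncertainty. If an old record contains only a crossing, label its inverse "crossover time," because under this model it is only a lower bound on τ₁.

8. **Flag gels, rapidly aging samples and broad or power-law spectra.** These may lack a single reconfiguration time.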